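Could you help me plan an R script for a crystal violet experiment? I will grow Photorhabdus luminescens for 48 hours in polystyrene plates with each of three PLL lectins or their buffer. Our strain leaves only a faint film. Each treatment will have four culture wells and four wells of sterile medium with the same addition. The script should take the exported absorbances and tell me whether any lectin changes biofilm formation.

Have the script inspect the raw readings before it corrects anything. With PLL lectins and the weak biofilm former P. laumondii TT01, sterile medium plus lectin stains more than culture plus lectin, so routine subtraction returns negative biofilm. Your strain might do this too. If the extra color comes from dye sticking to plastic, the culture wells evidently collect less of it.

1. Import plate, well, addition, inoculation status and absorbance.
2. Plot every raw value, and calculate group means and standard deviations within each plate.
3. Flag any sterile group, including buffer, that clearly exceeds its matching culture. Disable subtraction for the affected comparisons, and never convert negatives to zero.
4. For those comparisons, calculate mean raw lectin culture minus mean raw buffer culture, with a confidence interval.
5. Draw the sterile readings in an adjacent panel as an interference control.

Step 3 matters most, since subtracting a lectin blank that also exceeds the buffer blank makes an inactive lectin look inhibitory. A faint film can conceal a small effect, so where the cultures are indistinguishable, have the script print "no detectable change in staining."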